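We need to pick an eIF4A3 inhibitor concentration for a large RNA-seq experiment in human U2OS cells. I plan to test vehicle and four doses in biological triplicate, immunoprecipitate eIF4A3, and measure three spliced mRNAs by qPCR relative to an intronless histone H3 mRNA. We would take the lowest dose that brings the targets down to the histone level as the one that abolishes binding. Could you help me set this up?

Change the endpoint first, because reaching the histone level need not mean that binding is gone. Human histone RNAs, as a family, give above-control eIF4A3 crosslinks. I would bet on a small amount of true occupancy over momentary contacts or uncatalogued splicing. If your reference is enriched, you could choose a dose that leaves binding behind, and if the drug also lowers its recovery, the ratio will mask part of the response.

1. Pair every IP with a matched nonspecific-antibody IP, and save input.
2. Measure the targets, H3 and another intronless candidate throughout. Labs do not all see intronless enrichment, so establish whether you do.
3. Calculate percent input as 100 × (input volume/IP lysate volume) × 2^(Cq_input − Cq_IP), assuming near-100% efficiency.
4. Report specific and control recoveries and their ratio. Replace an unquantifiable control with the quantification limit, making that ratio a minimum.

Retain H3 only if it tracks its control in vehicle and at every dose. Otherwise, try target-specific backgrounds first, and choose the lowest dose, if any, that brings the targets to their own control levels.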